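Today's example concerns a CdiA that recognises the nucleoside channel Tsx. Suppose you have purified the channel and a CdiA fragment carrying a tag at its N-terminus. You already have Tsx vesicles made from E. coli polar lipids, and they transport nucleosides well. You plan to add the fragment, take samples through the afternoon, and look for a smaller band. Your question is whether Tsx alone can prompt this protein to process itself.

That smaller band is the end of a chain of events. The protein finds its receptor, enters the membrane, and then cuts itself. The receptor supplies the address, but the bilayer has to let the protein in. Your transport measurement tells you nothing about that second requirement.

We know this matters for a CdiA that binds BamA. Polar extract lets BamA carry out its own job of folding barrels, yet it does not support CdiA cleavage. That reaction wants saturated phosphatidylcholine with chains of ten to fourteen carbons, and it does best in DMPC. Lengthen the chains, add double bonds, or change to PE or PG, and you should expect nothing. So a blank from your existing vesicles could not rule out Tsx.

Begin with DMPC instead. Take 40 µl of a sonicated aqueous suspension at 20 mg/ml and add 200 µl of 10 µM receptor in Tris-buffered saline, pH 8, with 0.03% dodecyl maltoside. Make an empty set too. Wait five minutes on ice, add 8 ml of buffer without detergent, and chill for half an hour. Spin at about 250,000 × g for two hours, bring the pellet up in 200 µl, and sonicate briefly until it turns translucent.

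Now mix about 2.5 µM receptor with 1 µM CdiA, diluted from urea at that moment. Follow it for four hours at 25 °C, and don't let the temperature drift, because this lipid melts only a degree lower. Blot for the tag and divide cleaved by cleaved plus uncleaved.

Won't it go in without the receptor? A little may. With the BamA-binding protein, you expect about one molecule in ten to cleave unaided and seven or more with receptor. Include a binding mutant, which should sit near background, and an uncleavable mutant. If little happens, test insertion by pelleting and washing with carbonate. And remember that we are extrapolating from one fragment. For Tsx, go on to compare chain lengths and headgroups, always with and without the channel.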